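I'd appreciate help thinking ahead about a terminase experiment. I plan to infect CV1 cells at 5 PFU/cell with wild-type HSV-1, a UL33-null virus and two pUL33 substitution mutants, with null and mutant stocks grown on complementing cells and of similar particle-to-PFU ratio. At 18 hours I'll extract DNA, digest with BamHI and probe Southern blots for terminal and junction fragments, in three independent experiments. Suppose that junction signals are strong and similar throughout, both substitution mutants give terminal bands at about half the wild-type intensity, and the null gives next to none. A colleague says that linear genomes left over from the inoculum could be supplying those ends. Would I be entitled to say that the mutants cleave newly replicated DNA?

Yes, that result would support cleavage of newly replicated DNA by both mutants.

Your colleague is right that virion genomes have free ends, but the null virus already measures their contribution. It goes in at the same multiplicity, with a similar particle-to-PFU ratio, and was grown on complementing cells like the mutants, so it delivers about as many linear genomes. If leftover inoculum could produce terminal bands at half the wild-type intensity, you would see them in the null lane too, and you see next to none. That makes sense, because incoming genomes that reach the nucleus largely lose their free ends, and by 18 hours replicated DNA greatly outweighs the input.

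The strong, similar junction signals also show that all four viruses replicated their DNA comparably, so the difference in termini reflects cleavage. Quantify the terminal-to-junction ratio in each of the three experiments, and report that both substitution mutants cleave replicated viral DNA, yielding about half the wild-type level of termini at 18 hours.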